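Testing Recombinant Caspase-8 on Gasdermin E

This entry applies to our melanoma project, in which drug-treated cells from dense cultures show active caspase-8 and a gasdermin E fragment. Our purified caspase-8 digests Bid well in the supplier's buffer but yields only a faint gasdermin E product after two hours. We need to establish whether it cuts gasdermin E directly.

Compare pH 7.4, 7.0 and 6.5 before increasing the enzyme dose.

1. Incubate 2 µM substrate with and without 100 nM caspase-8 for two hours at each pH, because neutral buffer can conceal much stronger cleavage at 6.5.
2. Include inhibitor and D270A controls at 6.5 to verify caspase activity and the site.
3. Measure the treated cells' internal pH and match it, since dying cells can acidify.
4. Knock down caspase-8 and caspase-3 separately, because both cut Asp270. Caspase-8 appears to bypass caspase-3 after acidification, but the evidence remains preliminary.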